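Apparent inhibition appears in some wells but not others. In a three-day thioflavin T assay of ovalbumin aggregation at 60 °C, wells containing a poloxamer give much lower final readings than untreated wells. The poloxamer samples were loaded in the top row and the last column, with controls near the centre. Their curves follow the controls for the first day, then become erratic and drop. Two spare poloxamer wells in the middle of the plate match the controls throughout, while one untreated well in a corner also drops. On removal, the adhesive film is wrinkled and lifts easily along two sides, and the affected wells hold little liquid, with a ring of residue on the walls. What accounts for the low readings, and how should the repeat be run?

The edge wells dried out when the seal lifted. The drop follows position regardless of treatment, and the central poloxamer wells suggest no inhibition, though two wells are too few to settle it. Discard the affected readings.

For the repeat:

1. Use a heat seal or optical qPCR film rated above 60 °C, pressed firmly onto dry rims, since surfactant splashes weaken adhesion.
2. Fill the outer wells with water and randomise treatments across the interior, with at least four replicates of 150 to 200 µL.
3. Read from below if possible, to avoid interference from condensation.
4. Trial the seal overnight with buffer, weighing the plate before and after.

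If it still leaks, incubate in screw-cap tubes and read aliquots at intervals.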